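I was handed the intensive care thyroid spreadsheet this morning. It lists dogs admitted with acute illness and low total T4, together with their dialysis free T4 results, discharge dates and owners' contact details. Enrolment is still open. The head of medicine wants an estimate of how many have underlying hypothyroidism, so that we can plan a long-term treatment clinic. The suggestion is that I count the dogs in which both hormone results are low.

These values come from blood drawn during illness, which can itself lower both total and free T4. Counting double lows would therefore put euthyroid dogs on my treatment list.

Could I subtract an expected background? I remember that over 80% of sick dogs keep a normal free T4, but that includes dogs with normal total T4, and my sheet has none of those. For euthyroid dogs like ours, I must allow for anything between roughly four in ten and almost all reading normal. The evidence is thin, laboratories disagree without an established explanation, and measurement conditions can move the answer a long way. No fixed subtraction is defensible.

I will check what our laboratory sees with its own kit in comparably sick euthyroid dogs with low total T4. That will give me context, but the clinic estimate needs follow-up. I will take one admission sample per dog and arrange repeat testing after recovery, two to four weeks after discharge. Dogs that normalise untreated count as euthyroid, those still low need a proper workup, and those never retested remain unresolved. I will report confirmed cases with an exact binomial interval.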